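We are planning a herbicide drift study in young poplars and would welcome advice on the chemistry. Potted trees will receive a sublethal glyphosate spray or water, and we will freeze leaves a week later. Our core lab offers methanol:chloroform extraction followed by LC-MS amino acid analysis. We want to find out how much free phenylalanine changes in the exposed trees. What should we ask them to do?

Ask for split extracts from sprayed and control trees. Low-dose glyphosate variably raises arogenate in Arabidopsis, and unbuffered preparation turns about half of that precursor into phenylalanine. The error's size in poplar is unknown.

Working cold, partition one portion with 1% 2-amino-2-methyl-1-propanol, pH 10, and resuspend it in 80% methanol with 1 mM NaOH, reducing conversion to 1–5%. Give the other water and no NaOH. Separate the compounds and identify phenylalanine by retention time, as arogenate mimics its ions after the column.

If phenylalanine agrees, use either preparation. If water gives more while tyrosine and tryptophan match, go alkaline throughout.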